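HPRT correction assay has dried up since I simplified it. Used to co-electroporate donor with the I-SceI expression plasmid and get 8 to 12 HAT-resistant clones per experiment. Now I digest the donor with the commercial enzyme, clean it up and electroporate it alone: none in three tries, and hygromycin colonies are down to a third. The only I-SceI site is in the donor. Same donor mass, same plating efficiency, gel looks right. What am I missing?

You have probably lost the benefit of cutting the donor inside the cell. With no chromosomal site, I-SceI was never breaking HPRT itself, but it was linearizing donor that had arrived as a circle. Precutting can reduce both stable integration and targeting. The reason is uncertain, but precut DNA is exposed to exonucleases and end joining from the start, and often transfects less well than supercoiled DNA. Dropping the expression plasmid also reduced total DNA, so you may have lost a carrier effect.

The hygromycin drop suggests less usable donor is reaching the nucleus. That alone would predict about ten HAT clones across three tries, so zero suggests targeting has suffered beyond delivery. Cleanup carryover or damaged ends are less likely, though neither need show on a gel.

I would go back to co-electroporating circular donor with the I-SceI plasmid. If you want to avoid that plasmid integrating, a few micrograms of mRNA encoding nuclear-localized I-SceI can replace it.

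The effect of precutting depends on the cells and delivery method. To find the cause in the same experiment, compare circular donor plus I-SceI plasmid, circular donor plus empty vector, precut donor plus empty vector, and precut donor alone. Keep donor mass constant, match total DNA in the first three, and score both selections per viable cell with two or three cuvettes each, given the low counts.

If filler restores HAT clones with the precut donor, you can keep your shortcut. If only the original works, cutting inside the cell is what matters. If that fails too, test your HAT medium on HPRT-positive cells, then try a fresh donor prep and an earlier vial.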